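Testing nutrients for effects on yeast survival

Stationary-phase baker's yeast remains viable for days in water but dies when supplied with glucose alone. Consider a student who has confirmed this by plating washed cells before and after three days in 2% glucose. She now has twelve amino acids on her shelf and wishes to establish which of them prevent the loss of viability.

Her most consequential choice is the glucose concentration. Killing reaches its maximum near 10 mM, but rescue becomes harder as more sugar is added. The customary 2% (110 mM) can conceal a thousandfold benefit.

She should first expose wild type to 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose. Suitable conditions are washed 48-hour cells at OD600 1.3 in 2% sorbitol, held for 72 hours at 37°C. The working dose is the smallest that produces maximal killing, provided survivors remain countable. Titration matters because the guide values derive from one auxotrophic background.

Each amino acid is then tested with no glucose, the working dose and 110 mM. Additions of 1, 10 and 110 mM are appropriate where solubility allows, although arginine should stay within 1–10 mM. Toxicity without glucose does not disqualify a candidate.

With S defined as final divided by initial colony-forming units, protection equals log10(S_test / S_control). She should compare this quantity between doses using confidence intervals, and assay the low-dose supernatant to exclude glucose exhaustion. A nutrient effective only in low glucose is a dose-dependent protectant.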